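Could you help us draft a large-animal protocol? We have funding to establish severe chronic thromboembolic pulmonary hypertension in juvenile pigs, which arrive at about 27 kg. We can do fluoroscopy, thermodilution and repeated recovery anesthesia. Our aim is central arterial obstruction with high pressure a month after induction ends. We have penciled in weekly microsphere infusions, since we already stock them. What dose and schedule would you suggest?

I would change the material first. Microspheres travel to small vessels, so you would risk acute heart failure for mild hypertension and open central arteries. Use 15 cm lengths of sterile size 0 silk on their own. These stay proximal and persist, and extra short pieces are no dependable substitute.

1. Book three sessions a week apart, for the left lung, the right lung beyond its cranial lobe branch, and the left again.
2. Under anesthesia, maintain normal carbon dioxide on room air. Record pressure through a thin catheter inside a long 6 Fr sheath fitted with a Y-connector.
3. Load one strand per 10 mL saline syringe and inject hard. Expect to need 15–30 each time.
4. Finish when mean pulmonary pressure exceeds 40 mmHg in week one, 45 in week two and 50 in week three. Quit immediately if output drops, systemic mean falls under 60 mmHg or the artery is fully occluded.
5. Recatheterize four weeks afterward, looking for central plugs and roughly 50 mmHg.

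Experience is confined to a few young males, so run a pilot and budget for deaths.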